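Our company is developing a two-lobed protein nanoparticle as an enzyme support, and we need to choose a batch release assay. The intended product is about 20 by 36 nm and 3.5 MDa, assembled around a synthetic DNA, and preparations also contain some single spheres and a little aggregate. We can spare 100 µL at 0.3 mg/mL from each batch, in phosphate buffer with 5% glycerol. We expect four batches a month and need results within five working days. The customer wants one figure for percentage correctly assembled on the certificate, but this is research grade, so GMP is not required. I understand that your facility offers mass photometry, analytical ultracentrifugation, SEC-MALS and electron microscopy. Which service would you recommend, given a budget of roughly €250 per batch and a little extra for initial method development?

I would recommend negative-stain electron microscopy for batch release, because "correctly assembled" depends on the junction between the lobes. Your particle resembles a geminivirus capsid, whose protein can also form doubles, two distinct spheres probably tethered by shared DNA. Doubles should be close to fused particles in mass and size, so the other three methods could count them as product. Your design may not make them, but check by imaging.

Your sample is ample for duplicate grids at about 0.05 mg/mL in glycerol-free buffer. Wash with water before uranyl staining, since phosphate precipitates it. We would classify several hundred particles blind as fused (a straight junction across the full width), double (two rounded outlines without that line) or single, recording ambiguous particles and aggregates separately. The certificate could read "percentage of classified particles with a fused two-lobed structure, by negative-stain EM", calculated as 100 × fused/(fused + double + single). This is a percentage by number, which will differ from one by mass. Keep preparation identical, since grid adsorption can bias the proportions and doubles may separate. Five days is realistic, but counting is slow, so €250 is tight and subject to a quote.

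I would spend the development money on two or three batches, fixing the scoring criteria with 2D class averages, checking repeatability and stability after dilution, and running mass photometry alongside. Frozen aliquots of one good batch would provide a reference for each run.

If doubles are consistently negligible, mass photometry could become the cheaper routine assay, reported as "percentage within the two-lobed mass window", with microscopy periodically and after process changes. It needs only a few microlitres and about an hour. Dilute your 85 nM stock to 5 to 10 nM in filtered, glycerol-free phosphate buffer and measure three independent dilutions, a few thousand particles each, alongside a blank and a high-mass calibrant. Fix the window and lower mass cutoff in advance, helped by a spheres-only sample.

SEC-MALS is the better addition if the customer wants an aggregate limit, although it may not resolve spheres from product. If the particles dissociate on dilution, analytical ultracentrifugation is the fallback for measuring singles against pairs, but it would use most or all of your sample and probably exceed the budget.

Before sending the first batch, agree the certificate wording with your customer, and set the pass limit once you have results from about five batches.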